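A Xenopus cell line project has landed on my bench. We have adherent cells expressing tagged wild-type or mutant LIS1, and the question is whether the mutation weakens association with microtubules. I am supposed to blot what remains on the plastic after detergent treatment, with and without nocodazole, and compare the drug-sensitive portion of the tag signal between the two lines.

What would that portion actually represent? The nuclei stay on the plastic too, so the difference between lanes is recruitment to other surviving structures minus release from microtubules. In human cells, nocodazole lowers residual tubulin but boosts LIS1, dynein, dynactin and BICD2, seemingly through accumulation at the extraction-resistant nuclear envelope. A mutant that merely failed to reach the envelope could show a bigger drop than wild type, and I would wrongly call it the better microtubule binder.

I can't assume frog cells behave the same way, so microscopy comes first. I'll find a nocodazole dose that clears most microtubules by tubulin staining. For each construct, I'll prepare four coverslips, covering vehicle and drug, each unextracted and extracted, and stain the tag, tubulin and DNA. I'll score signal at the nuclear rim separately from signal along microtubules, keeping growth conditions matched because dynein normally visits nuclear pores in G2.

Then I'll blot equal cell equivalents, never scaling to dynein, and report the differences as net retention. Any claim about binding will need support from the images.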